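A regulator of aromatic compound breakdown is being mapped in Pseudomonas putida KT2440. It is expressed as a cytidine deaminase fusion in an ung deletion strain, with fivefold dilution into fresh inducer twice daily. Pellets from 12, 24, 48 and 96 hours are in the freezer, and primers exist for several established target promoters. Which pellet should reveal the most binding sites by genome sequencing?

Read counts reflect both editing and the growth of edited cells. Each passage expands unaffected cells fivefold, but cells with fractional growth deficit s expand only 5^(1−s)-fold. Ignoring new edits, n passages multiply the edited odds by 5^(−sn). Assuming s = 0.15, the six passages after 24 hours cut those odds roughly fourfold.

Heritable edits can thus become rarer during induction, which probably explains peaks near one day. Because s is unknown, Sanger sequence the established promoters from all four pellets, compare each promoter's most edited base, and choose the time when editing peaks.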